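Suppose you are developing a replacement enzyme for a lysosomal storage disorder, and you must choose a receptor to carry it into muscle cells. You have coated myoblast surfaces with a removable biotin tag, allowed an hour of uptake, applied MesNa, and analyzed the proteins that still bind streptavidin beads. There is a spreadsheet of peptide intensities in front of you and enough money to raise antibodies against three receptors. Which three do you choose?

If you choose the brightest, you may buy an antibody against something that hardly enters the cell. Stripping leaves a little biotin outside, and a little of a very abundant protein makes a convincing signal.

So we ask how much is left and how much went in. Take unstripped cells as your total. Cells kept cold and then stripped give the leftover fraction, r. Warmed, stripped cells, less that background, give f. The impostor share is r(1 − f) divided by [f + r(1 − f)]. Notice that when uptake is as small as the residual, about half your signal is false. Measure both, since uptake varies and HeLa residuals run from under 0.1% to about 2% in different hands.

Could that reorder your candidates? Then repeat the experiment, covering the intact cells' remaining biotin after stripping and quenching. Use free streptavidin at 25–50 µg/mL for half an hour on ice, and wash it away before lysis. Subtract a matching never-warmed sample from every peptide, compare with each receptor's surface pool, and only then rank.

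This may not work in every lab, so test that surface staining disappears while internal staining survives.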